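Dear colleague,

A stained biofilm well often has a purple ring at the waterline and a film across its floor. Oxygen-free respiration can thicken mainly the floor film, but the standard assay dissolves both into one reading, where a heavy ring can bury the difference. Any total will play down a response when much of it comes from something that isn't responding. I thought of this when I read your plan.

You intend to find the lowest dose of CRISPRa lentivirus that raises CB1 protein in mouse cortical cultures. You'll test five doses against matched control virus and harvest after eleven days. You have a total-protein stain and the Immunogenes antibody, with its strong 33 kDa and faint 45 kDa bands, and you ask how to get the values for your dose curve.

Your lane is the well, and drawing one box around both bands amounts to dissolving all the stain. If the strong band behaves like the ring, your curve will flatten, and you'll choose more virus than you need.

The analogy can't tell us which band responds. That is a particular fact about this antibody: activation can lift the 45 kDa band roughly two- to fivefold while the 33 kDa band hardly shifts, although a knockout removes both. Other groups report mixed results, so check control and top-dose lysates first, with qPCR to confirm activation.

Commit to the upper band as your primary measure before running the series. Use diluted lysate to find a linear exposure for each band, taking two exposures if necessary. Then divide each loading-normalized signal by that band's control mean, plot two curves, and choose your dose from the 45 kDa curve.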